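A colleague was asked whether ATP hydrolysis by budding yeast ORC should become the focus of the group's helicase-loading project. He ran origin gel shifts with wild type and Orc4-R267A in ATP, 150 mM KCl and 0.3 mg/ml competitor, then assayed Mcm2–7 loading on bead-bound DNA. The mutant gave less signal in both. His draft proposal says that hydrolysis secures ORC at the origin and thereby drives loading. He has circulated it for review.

Treating an arginine-finger mutant as wild type minus hydrolysis is customary, but R267A also binds origins poorly in this buffer. It lacks the roughly sevenfold ATP stimulation, a defect that mild footprinting can miss. Reduced loading could simply reflect less ORC on DNA.

Before committing the project, he should repeat the shifts with both proteins in ATP, ATPγS and apyrase-pretreated nucleotide-free buffer, including Orc1 Walker A and disrupted-site controls. He should calculate shifted/(shifted + free) for the single-ORC band and normalise to wild type with ATP on that gel. The decisive lane is wild type with ATPγS. Expect it to bind about normally despite suppressed hydrolysis, which would remove the proposal's premise.

For loading, he should titrate both ORC and salt, covering 250–350 mM potassium glutamate. The mutant can retain around half of normal loading in permissive conditions and very little at high salt. Densely packed DNA on beads may mask weak affinity.

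ATPγS cannot settle ORC's role in the complete loading reaction, since it also inhibits hydrolysis by Cdc6 and Mcm2–7.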